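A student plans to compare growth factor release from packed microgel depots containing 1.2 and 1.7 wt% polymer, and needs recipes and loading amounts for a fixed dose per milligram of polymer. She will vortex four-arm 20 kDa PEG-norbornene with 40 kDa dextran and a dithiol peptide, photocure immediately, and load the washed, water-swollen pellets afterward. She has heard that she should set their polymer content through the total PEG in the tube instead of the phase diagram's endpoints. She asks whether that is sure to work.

Question 1. Can she rely on the advice?

Yes. For this mixture, cured straight after vortexing, the packed pellet's polymer content increases linearly with overall PEG. Her targets are within the usual span of roughly 1–2 wt%, and a calibration will supply her exact recipes. Choosing two different PEG-rich endpoints could instead leave her with much the same depot twice. She might then conclude that polymer content has no bearing on release without ever having varied it.

Question 2. How does she find the two recipes?

She should prepare about four mixtures between 2.2 and 5.3 wt% PEG, with dextran near 30%, all inside the two-phase region. Each is made in PBS with 5 mM LAP and a thiol:norbornene ratio of 0.75. She vortexes at full speed for 1–2 minutes and cures at 365 nm and 50 mW/cm² for 180 seconds. Every tube must reach the lamp equally quickly. A lengthy hold can push the content up, and after an hour there may be hardly any pellet to collect.

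Next she washes the particles, swells them overnight in deionized water and packs them at 20,000 rcf for an hour. After overnight recovery, she decants and runs thermogravimetry, dividing the loss at about 350–425 °C by the wet mass. She fits a straight line against overall PEG and interpolates to 1.2 and 1.7 wt%.

Question 3. How does she turn those recipes into loading amounts?

Polymer mass equals wet pellet mass multiplied by polymer fraction. At her targets, 200 mg depots would contain 2.4 and 3.4 mg of polymer. She should make both batches with the calibration's chemistry, timing and packing, weigh out the depots, and multiply each polymer mass by her chosen dose per milligram. She can then load those amounts and begin measuring release.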